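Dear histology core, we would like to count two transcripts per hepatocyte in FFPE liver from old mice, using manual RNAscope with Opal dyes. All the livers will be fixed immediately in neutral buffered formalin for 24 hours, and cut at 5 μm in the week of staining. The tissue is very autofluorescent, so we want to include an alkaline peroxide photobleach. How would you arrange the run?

Dear colleague,

Most people would ask first about RNA decay during collection and storage, but prompt fixation and freshly cut sections take care of that.

What interests me is that a destructive step must fit somewhere into a chain of detection. People tend to plan around such steps as if they erased everything, although enough signal often persists. Bacteria in ethanol-preserved milk, for instance, can retain enough DNA for sequencing after a digestion meant to clear away host DNA. Nobody knows why.

Your temptation will be to protect the probes by bleaching before adding them. In human kidney tumor that impairs staining, probably by degrading the RNA, whereas completed amplification trees withstand the bleach well enough for counting. I suspect that liver behaves similarly, so an early bleach would leave you with too few transcripts per cell.

Bleach after hybridization and AMP1–3, ahead of any HRP reagent or Opal dye. Rinse in PBS, then lay the slides in fresh 4.5% hydrogen peroxide with 24 mM NaOH in PBS on a white lightbox for 30 minutes. Wash well in sterile deionized water and wash buffer, since residue could impair HRP. Because both your tissue and manual staining need confirming, begin with Ppib and dapB controls on adjacent sections, with and without bleach, imaged identically. Proceed if background drops, Ppib counts are maintained and dapB remains essentially empty.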